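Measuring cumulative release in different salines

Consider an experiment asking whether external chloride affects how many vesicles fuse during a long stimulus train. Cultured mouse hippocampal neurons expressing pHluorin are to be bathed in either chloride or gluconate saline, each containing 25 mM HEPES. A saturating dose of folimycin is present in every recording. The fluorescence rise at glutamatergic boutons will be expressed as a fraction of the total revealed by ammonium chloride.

Gluconate in 20–25 mM HEPES misleads when the measurement depends on reacidification, because recycled glutamatergic vesicles stop short of their resting pH. Such experiments call for lower buffer and a second substitute anion.

Here, however, folimycin blocks the proton pump in both salines. Every vesicle that fuses stays bright after retrieval, leaving no reacidification for the buffer to limit. Matching HEPES is therefore adequate. Subtract the resting fluorescence, divide the evoked rise by the total ammonium chloride response, and compare the two salines as planned.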